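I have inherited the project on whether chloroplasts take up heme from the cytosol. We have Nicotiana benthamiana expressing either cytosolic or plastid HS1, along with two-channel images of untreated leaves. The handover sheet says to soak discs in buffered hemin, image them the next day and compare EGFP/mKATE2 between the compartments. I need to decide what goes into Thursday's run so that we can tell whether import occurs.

A sensor reports only the heme that reaches it, and a surfactant-free hemin soak may produce no signal even in the cytosol. Poor uptake is the likely, though unproven, reason. I therefore cannot read a flat plastid ratio as exclusion.

I need controls that act through the leaf's own synthesis. Beside the hemin, I will run the precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for 24 dark hours. To deplete heme, I will use gabaculine at 0, 125, 250 and 500 µM for 24 hours. Leaf ages must match, since young plastids hold more labile heme.

My readout is summed EGFP over summed mKATE2, relative to each construct's mock. It should drop with ALA and climb with gabaculine in both compartments. Mitochondria should do likewise, whereas nuclei hardly move.

Other labs' experience is mixed, so Thursday is my own check. If ALA works and hemin does not, I will suspect delivery. Any import claim must wait until hemin shifts the cytosolic ratio against a matched vehicle.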